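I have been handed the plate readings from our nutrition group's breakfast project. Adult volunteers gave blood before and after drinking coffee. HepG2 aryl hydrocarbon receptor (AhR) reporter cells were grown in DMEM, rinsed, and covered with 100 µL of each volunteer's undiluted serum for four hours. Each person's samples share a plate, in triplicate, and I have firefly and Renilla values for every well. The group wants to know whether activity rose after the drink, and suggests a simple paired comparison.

The light from each well reflects everything that stimulated AhR during exposure, including the fluid itself. That would worry me if the samples had been diluted in fresh DMEM, which activates the receptor strongly and is only erratically restrained by fetal bovine serum. But these cells were rinsed and sat in pure adult human serum, so no fresh medium was there to inflate the baseline.

I will proceed as suggested: divide firefly by Renilla, average the triplicates, and calculate each person's after-to-before ratio. Then I will test the log ratios against zero, counting each volunteer once.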